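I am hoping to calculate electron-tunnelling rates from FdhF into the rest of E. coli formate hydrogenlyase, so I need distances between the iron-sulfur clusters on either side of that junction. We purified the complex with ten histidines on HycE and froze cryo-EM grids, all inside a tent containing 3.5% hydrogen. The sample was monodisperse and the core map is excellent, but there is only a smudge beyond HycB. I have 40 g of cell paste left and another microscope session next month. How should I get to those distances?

Your distances require particles that contain FdhF, and these grids probably hold very few. Purifying under hydrogen yields a lively, homogeneous hydrogenase with only traces of that subunit, so collecting more images is unlikely to help. The change that matters is to purify and freeze in air.

1. Take 10–20 g of the paste, provided it was grown fermentatively, and keep the rest until you know the yield. Stay outside the tent from now on.
2. Disrupt the cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Either sonication or pressure will do, and this amount of DTT is compatible with retention.
3. Remove debris at 4,000g for 15 minutes, and sediment membranes at 100,000g for an hour.
4. Solubilize for an hour in 0.5% LMNG, dropping to 0.005% afterwards.
5. Bind to nickel resin and wash, both at 50 mM imidazole. The complex should come off between about 70 and 300 mM.
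6. Run gel filtration without imidazole. Keep the first main species, because the second lacks HycC and HycD.
7. Select fractions where an 80 kDa band co-elutes with the Hyc proteins, and verify by mass spectrometry that it is FdhF. Peak shape cannot tell you this.
8. Freeze grids in air. Occupancy will be partial, so classify for particles with FdhF against HycB and HycF, and measure edge-to-edge cluster distances in that class.

State that the resulting rates rest on the geometry of an air-exposed complex. Oxygen lowers hydrogen uptake about 20-fold, appears to damage the [NiFe] site and proximal cluster, and detaches some membrane arms. Use your existing anaerobic map for the hydrogenase end of the chain.

Hydrogen may loosen FdhF by reducing a metal site in HycF, but that is unproven and the evidence for the effect is narrow. Compare both preparations on a gel before using the microscope time.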